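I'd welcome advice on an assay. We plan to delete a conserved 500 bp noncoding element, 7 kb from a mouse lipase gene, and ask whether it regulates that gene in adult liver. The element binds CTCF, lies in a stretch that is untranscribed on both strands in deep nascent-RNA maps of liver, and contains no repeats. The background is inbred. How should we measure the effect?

Whenever you remove a part, ask whether it has a second job, because losing that job will be charged to the first. For DNA, one candidate is ending transcripts. A deletion can take out terminators on either strand while unannotated promoters survive, so that extended RNAs invade even a divergent neighbor and mimic altered regulation.

For that to happen, polymerase must normally arrive at the segment and stop there. Your maps, which don't depend on annotation, show that none arrives from either side in liver. There is no working terminator to lose.

Ordinary RT-qPCR will do. Compare livers from homozygotes and sex-matched wild-type littermates, using exon-spanning lipase primers and two stable reference genes.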